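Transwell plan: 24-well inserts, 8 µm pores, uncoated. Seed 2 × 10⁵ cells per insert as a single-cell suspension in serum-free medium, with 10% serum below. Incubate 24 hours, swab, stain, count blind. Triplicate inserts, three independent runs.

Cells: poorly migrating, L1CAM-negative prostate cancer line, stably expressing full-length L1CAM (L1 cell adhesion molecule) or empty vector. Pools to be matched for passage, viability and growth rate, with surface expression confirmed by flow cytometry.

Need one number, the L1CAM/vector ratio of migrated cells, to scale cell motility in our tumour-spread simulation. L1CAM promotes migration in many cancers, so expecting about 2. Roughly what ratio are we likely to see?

The count registers cells that leave the upper surface, squeeze through an 8 µm pore and remain attached underneath. It therefore depends on cells being free to enter pores as well as on their motility.

Matching growth and viability limits differences in cell number, and flow cytometry will establish surface expression. The serum gradient will decay over 24 hours, but it does so in both arms.

Crowding is less even in its effects. A 24-well insert has an area of about 0.33 cm². A rounded cell 15 µm across covers about 180 µm², so 2 × 10⁵ cells cover about 0.36 cm². The suspension thus settles into a fully packed layer before any spreading, and the cells do not stay single.

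L1CAM binds L1CAM on neighbouring cells. The expressing pool gains an adhesion mechanism that the vector pool lacks, with a full day of contact and no matrix coating to compete for attachment. Clusters or cohesive sheets are likely, and cells held in them cannot readily pass through the pores.

L1CAM can also promote migration through integrins and ectodomain shedding, but that benefit depends partly on matrix, which here is limited to adsorbed serum proteins and whatever the cells secrete. These conditions favour cohesion, so even intrinsically faster cells could give a lower count. Replication would reproduce that bias, and using the ratio to scale motility would enter stickiness into the simulation as slowness.

The size of the effect cannot be calculated from these facts, and low vector counts will make it noisy. The expected ratio is below 1, with roughly 0.5 as a working guess instead of 2. The simulation's motility factor should come from tracking sparsely plated single cells on a relevant matrix.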